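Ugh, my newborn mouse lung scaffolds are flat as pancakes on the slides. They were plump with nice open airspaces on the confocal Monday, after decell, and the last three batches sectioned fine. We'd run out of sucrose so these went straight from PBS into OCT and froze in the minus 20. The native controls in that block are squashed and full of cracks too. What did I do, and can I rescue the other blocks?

This is almost certainly freezing damage. Without sucrose, slow freezing at minus 20 grows large ice crystals that crush and crack tissue, and airspaces full of PBS have little support during cutting. Monday's images and the damaged native controls both say your decell was fine.

The other blocks may be partly rescuable. Collapsed airspaces can reopen, but torn septa won't mend, so try your least precious one first:

1. Thaw it in cold PBS and let the OCT dissolve through a few gentle changes. If the tissue was never fixed, thaw it in cold 4% paraformaldehyde instead, give it two to four hours, and wash.
2. Check it submerged on the confocal against Monday's images. If the airspaces reopen, carry on. If they don't and the trachea is still attached, try very gentle inflation.
3. Move it through 15% sucrose for a few hours and 30% overnight at 4°C. Go by time, since sinking is unreliable with scaffolds.
4. Soak in equal parts 30% sucrose and OCT for several hours or overnight, then OCT for about an hour, so the airspaces fill. Instill some of the mixture through the trachea if you can.
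5. Freeze in fresh OCT in isopentane chilled with dry ice, and store sealed at minus 80.
6. Equilibrate in the cryostat for 30 minutes and cut at around minus 20, trying 15 to 20 µm to help fragile walls hold together.

Move the remaining blocks to minus 80 meanwhile, because crystals keep growing at minus 20. If the test block still sections badly, thaw the others and image them as whole mounts or thick vibratome slices in agarose.

Rescued samples should do for showing which matrix proteins are present, but use a new batch for airspace size or septal thickness. And if the sucrose order hasn't arrived, plain white granulated sugar is sucrose and works fine.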